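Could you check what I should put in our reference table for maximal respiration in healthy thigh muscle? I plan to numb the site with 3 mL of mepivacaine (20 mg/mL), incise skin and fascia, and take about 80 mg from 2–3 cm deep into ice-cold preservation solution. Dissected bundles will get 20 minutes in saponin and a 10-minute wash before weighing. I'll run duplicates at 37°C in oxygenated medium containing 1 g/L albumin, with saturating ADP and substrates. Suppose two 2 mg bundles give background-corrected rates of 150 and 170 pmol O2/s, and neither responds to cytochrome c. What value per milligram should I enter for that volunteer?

Let's divide each rate by its bundle's mass: 150/2 gives 75 and 170/2 gives 85 pmol O2/s/mg. Before averaging, we should ask whether these bundles differ from the healthy muscle they represent.

One difference is the mepivacaine. The syringe holds roughly 70–80 mM, and millimolar local anaesthetic can inhibit or uncouple mitochondria. Any such error would affect both duplicates and escape the cytochrome c check. However, we are numbing skin and fascia and sampling deeper. Even if the tissue reached 10 mM, carrying all of that in 2 mg into a typical 2 mL chamber would give only about 10 µM. Preservation, permeabilization and washing remove most of this reversibly bound drug first, so meaningful inhibition is unlikely.

We also weigh after washing, so our denominator differs somewhat from fresh muscle. That is the usual convention for permeabilized fibres, and with normal blotting it needs only a clear label. The absent cytochrome c response supports intact outer membranes, and the rates are plausible for healthy thigh.

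We should enter 80 pmol O2/s per mg wet weight, labelled as maximal ADP-stimulated respiration of permeabilized fibres at 37°C, with the substrates listed.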